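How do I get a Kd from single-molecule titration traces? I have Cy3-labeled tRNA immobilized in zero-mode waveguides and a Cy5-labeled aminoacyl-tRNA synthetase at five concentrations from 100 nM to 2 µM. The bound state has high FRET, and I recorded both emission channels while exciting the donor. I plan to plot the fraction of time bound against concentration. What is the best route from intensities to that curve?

Most people would calculate E = A/(A + D) from the acceptor and donor intensities and count frames above a midpoint cutoff. In waveguides, that can make binding look too tight. Labeled enzyme sticks to the surface and adds drifting acceptor signal even under donor excitation. With Cy5 quenched by aluminum, stray light of roughly 40% of the unbound donor intensity can push an empty tRNA over the cutoff. Sticking tends to increase with concentration, so the error can itself resemble a binding curve.

Real binding also lowers the donor, so make that a requirement.

First, correct for background and bleed-through, and look for acceptor excursions with no donor response. If the acceptor baselines are flat throughout, the midpoint cutoff is fine.

Otherwise, cut out periods when the donor sinks to background, beneath its bound level. These are blinks or bleaching and belong in neither bound time nor total time.

For each molecule, define D0 as the median of the upper donor plateau. Take care near saturation, where that plateau is brief. Then evaluate every frame with

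**M = A × (D − D0)².**

Stuck enzyme leaves D near D0, so it scores almost nothing. Put a single threshold in each trace's gap between baseline and anticorrelated events, beginning at one eighth to one quarter of the bound level if noise allows. Do not share thresholds between wells, since M goes as brightness cubed.

Count frames above threshold, divide by usable frames, and fit fraction bound = c/(Kd + c), where c is the free enzyme concentration.

The score needs a clear donor drop and stable D0, and its error rates are unknown. Inspect event edges for opposing steps, and check that a nonbinding tRNA mutant stays essentially event-free at 2 µM enzyme. For simple binding, association rates should rise in proportion to concentration while bound lifetimes stay unchanged.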